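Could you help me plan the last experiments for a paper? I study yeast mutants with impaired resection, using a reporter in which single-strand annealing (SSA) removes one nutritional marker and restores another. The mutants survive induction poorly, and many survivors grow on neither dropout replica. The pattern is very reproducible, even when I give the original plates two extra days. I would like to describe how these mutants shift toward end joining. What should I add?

Colonies that fail on both replicas can arise in two ways. Repair may delete one marker without restoring the other, or SSA may finish normally in cells that then fail to grow under selection. Neither reproducibility nor extra incubation separates these, so establish whether there is a shift first.

Return to the nonselective plates and sequence the reporter junction from at least 10–20 double negatives per strain, including parental and marker-positive controls. A restored gene with the middle segment gone means SSA. Claim end joining only where you read its junction, and leave PCR failures unresolved.

Multiply the double-negative count by the fraction confirmed as SSA, add the conventionally scored SSA colonies, and divide by all survivors. Include a binomial interval and correct for uninduced background. This misclassification has been little studied, so your strains could go either way.

Then run qPCR time courses for cutting, relative to an uncut locus, and for product, relative to each strain's late value. Poor survival and normal junctions, with product later than cutting explains, support inefficient SSA.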